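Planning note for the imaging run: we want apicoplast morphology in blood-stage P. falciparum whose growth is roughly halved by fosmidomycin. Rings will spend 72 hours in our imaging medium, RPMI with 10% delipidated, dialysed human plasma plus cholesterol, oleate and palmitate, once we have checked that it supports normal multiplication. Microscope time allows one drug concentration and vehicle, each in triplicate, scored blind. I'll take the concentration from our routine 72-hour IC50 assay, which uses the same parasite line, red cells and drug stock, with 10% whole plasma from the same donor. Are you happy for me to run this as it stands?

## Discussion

The line, red cells, drug stock, donor and duration all match, so the question is whether an IC50 survives the change from whole to delipidated, dialysed plasma. Protein binding is the usual worry, but fosmidomycin is small and very polar, so its free concentration should barely move. Gross nutritional failure will be caught by the multiplication check.

That check is done without drug, though, and stripping plasma removes more than the three lipids being restored. Fosmidomycin starves the parasite of isoprenoid precursors, with loss of protein prenylation an important consequence. Parasites can use external prenyl alcohols, and geranylgeraniol can partly offset the drug. Whole plasma carries isoprenoid lipids that delipidation should deplete, and cholesterol, oleate and palmitate cannot replace them, since the parasite cannot turn those back into prenyl groups. An untreated parasite makes its own isoprenoids and could multiply perfectly well without that supply. Its absence would matter only once synthesis was inhibited.

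So the routine IC50 may include some protection from plasma, and the same concentration could inhibit considerably more in the imaging medium. I don't know whether this donor's plasma holds enough usable isoprenoid to cause a large shift, so I regard this as a credible risk of uncertain size. However, the midpoint of the curve is where a modest shift changes growth most. With one concentration, the run could end up describing apicoplasts in arrested or dying parasites, and neither triplicates nor blind scoring would correct that.

I would make one change before going ahead. Run the 72-hour fosmidomycin titration in the actual imaging medium, alongside the multiplication check already planned, and take the imaging concentration from that curve. It costs one plate and none of the imaging slot.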